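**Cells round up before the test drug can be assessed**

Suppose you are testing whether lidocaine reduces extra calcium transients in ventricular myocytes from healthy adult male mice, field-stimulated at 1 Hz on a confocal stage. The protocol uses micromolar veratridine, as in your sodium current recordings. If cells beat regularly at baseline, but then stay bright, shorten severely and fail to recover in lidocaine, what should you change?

**Likely cause:** The veratridine dose may be too high. These intact, paced cells develop unpaced transients within minutes at just 20 nmol/L, and larger doses appear to produce irreversible calcium overload and hypercontracture. A concentration suited to recording current need not suit a beating cell, and failure to revive a damaged cell says little about lidocaine.

**Check:** Take fresh cells from the same isolation and give a few each vehicle, 20 nmol/L or the present dose. Follow them for as long as a complete experiment lasts, noting unpaced events and how many cells hypercontract. There is no established threshold for overload, so look for a dose at which events persist above vehicle and the cells survive.

**Fix:** Use only cells with regular baseline transients and no activity between stimuli. After baseline, apply veratridine and then veratridine with lidocaine, each for more than two minutes. Image at 20 Hz and score off-stimulus peaks during the final 50 seconds of each period. Remove lidocaine with veratridine still flowing to see whether the peaks reappear. Restart the series at 20 nmol/L, and let event counts and survival govern any adjustment.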